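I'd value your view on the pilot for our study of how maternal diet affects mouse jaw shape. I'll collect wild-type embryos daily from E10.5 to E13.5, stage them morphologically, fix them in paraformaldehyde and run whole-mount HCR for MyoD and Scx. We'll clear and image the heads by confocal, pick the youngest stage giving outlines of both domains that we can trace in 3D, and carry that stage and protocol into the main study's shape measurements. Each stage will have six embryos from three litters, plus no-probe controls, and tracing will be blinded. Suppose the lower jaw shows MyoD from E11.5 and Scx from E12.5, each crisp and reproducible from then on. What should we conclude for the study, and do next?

That result would make E12.5 the youngest sampled stage meeting your criterion. It would not show that Scx is absent earlier, since faint or diffuse expression could escape tracing, but choosing a stage for measurement doesn't require knowing when transcription starts. Longer amplification or half-day sampling might reveal something sooner, without necessarily giving you a better outline.

Whole-mount staining can mislead when probes or hairpins run short or fail to reach deep tissue, leaving a bright shell that passes for a domain boundary. That should worsen as heads grow, however, and your domains remain crisp at E13.5, so it is an unlikely explanation here. The no-probe controls address autofluorescence, while blinded tracing and agreement across three litters make an observer effect or one unusual litter unconvincing. Fixation and clearing may shrink the tissue, but both diet groups will receive the same treatment.

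Timing is the more plausible risk. A diet that slows development could leave embryos collected on the same day with smaller or barely formed Scx domains, mimicking a shape change. Your morphological staging already deals with much of this, since what you carry forward is a developmental stage. Moving to E13.5 would give more margin, but would abandon the early window you wanted without evidence that E12.5 is unreliable. The outlines will describe developing muscle and tendon territories, so any conclusions about bone shape would be indirect.

I would adopt the morphological stage corresponding to E12.5 and start the main study with the protocol unchanged. The pilot would have shown that both lower-jaw domains can be traced reproducibly there, which is what you needed from it.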